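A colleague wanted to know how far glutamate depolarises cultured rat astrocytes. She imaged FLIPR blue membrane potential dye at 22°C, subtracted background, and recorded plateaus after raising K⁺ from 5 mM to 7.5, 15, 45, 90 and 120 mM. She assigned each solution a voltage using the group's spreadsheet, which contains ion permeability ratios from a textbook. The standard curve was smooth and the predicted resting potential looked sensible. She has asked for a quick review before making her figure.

Assigning voltages from the Goldman-Hodgkin-Katz equation with borrowed ratios is customary, but those ratios may not describe these astrocytes. Too much Na⁺ or Cl⁻ permeability narrows the calculated voltage range, so the dye seems oversensitive and glutamate responses can shrink to half their size. Neither smoothness nor a believable resting potential excludes this.

She should first find the dye's apparent charge, z, by multiplying the slope of ln(F/F0) against assigned millivolts by −25.4. Here F/F0 is fluorescence relative to baseline. The benchmark is −0.7, and a magnitude reaching 1 suggests compression.

Next she should refit on Nernst assumptions, regressing ln(F/F0) on ln(K/5) with a free intercept and keeping only points above 10 mM. If the plot is linear and its slope, |z|, is about 0.6–0.7, each response becomes (25.4 mV/|z|) × ln(F/F0). That can land within some 10% of a clamp calibration, though the support is slim and comes from other cells.

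The refit itself depends on K⁺ governing the potential, which is uncertain even in HEK cultures. A slope far below 0.6 could mean that her cells fall short of the predicted depolarisation, overstating responses twofold or more. The figure should then wait for electrical confirmation.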